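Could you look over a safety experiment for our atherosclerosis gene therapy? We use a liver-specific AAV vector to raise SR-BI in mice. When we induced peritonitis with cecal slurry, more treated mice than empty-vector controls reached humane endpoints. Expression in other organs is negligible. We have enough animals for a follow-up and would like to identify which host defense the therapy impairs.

Most people would start with phagocytosis assays and cytokines, but a steroid shortage could alter both. Hepatic SR-BI overexpression can nearly empty the adrenals' HDL-derived cholesterol stores and blunt corticosterone output. The evidence is limited and comes from transgenics, so check your vector directly.

Measure Oil Red O area as a percentage of adrenal cortex before challenge and at 24 hours, in about five mice per group. Compare septic corticosterone between vectors in about eight each.

Then randomize both vector groups to steroids or vehicle. At challenge, give 1.6 mg/kg 6α-methylprednisolone and 40 µg/kg fludrocortisone acetate subcutaneously in 20 mL/kg saline with 3% dimethyl sulfoxide, followed by four daily half doses. Pilot this, since it comes from surgical sepsis.

Count it as rescue only if SR-BI mice survive better on steroids than on vehicle. A gap can also close because steroids hurt your controls. Steroids suppress inflammation too, so require low lipid and low corticosterone before blaming the adrenals. Without rescue, pursue other mechanisms, including host defense.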